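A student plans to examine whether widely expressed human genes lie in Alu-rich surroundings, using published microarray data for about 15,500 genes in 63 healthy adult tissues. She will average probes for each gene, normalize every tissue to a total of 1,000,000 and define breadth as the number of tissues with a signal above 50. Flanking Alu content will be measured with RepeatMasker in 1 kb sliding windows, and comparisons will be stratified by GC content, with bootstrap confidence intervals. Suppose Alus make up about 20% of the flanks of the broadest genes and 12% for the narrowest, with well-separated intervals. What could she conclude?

Let's first ask what else the probes might detect. A probe containing Alu sequence could bind many transcripts and make its gene look ubiquitous. However, probe design generally avoids repeats, and averaging dilutes the occasional bad probe. Even if affected genes had 30% Alu flanks, we would need roughly 45% of the broad group to be such impostors to lift 12% to 20%. That is implausible.

Next we look at normalisation. A million units across 15,500 genes averages about 65, so a threshold of 50 demands appreciable expression. Weakly expressed ubiquitous genes can score as narrow, and tissues dominated by a few transcripts will push other genes below the line. A few such tissues among 63 will hardly exchange our extreme groups, although the score does partly reflect expression level. Trying other thresholds would show how much.

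Finally, both Alus and broadly expressed genes favour GC-rich regions. That could contribute substantially to a raw difference, but she has already stratified by GC. With reasonably narrow strata, we would not expect the leftover variation to generate eight percentage points.

So, taking the gap as holding in those stratified comparisons, she can conclude that widely expressed genes, as defined here, lie in more Alu-rich surroundings, by about 1.7-fold, and that GC content alone does not explain it. We should describe this as an association. It doesn't show that Alus broaden expression, since they could instead insert or persist more readily near widely active genes.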